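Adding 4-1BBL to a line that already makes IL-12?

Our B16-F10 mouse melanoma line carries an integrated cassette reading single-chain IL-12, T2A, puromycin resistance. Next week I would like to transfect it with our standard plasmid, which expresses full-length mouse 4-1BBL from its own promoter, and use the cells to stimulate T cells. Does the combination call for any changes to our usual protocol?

Best answer: No. The combination causes trouble in cultured B16-F10 cells when 4-1BBL follows IL-12 and T2A, the peptide that yields two proteins from one reading frame. Surface staining for the ligand then all but vanishes, although IL-12 is still secreted. That design calls for putting the ligand first and measuring both products.

Your T2A is followed by the resistance marker. The ligand is translated from its own transcript, with neither IL-12's signal peptide nor a T2A junction ahead of it. Transfect and set up the stimulation as you normally would.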